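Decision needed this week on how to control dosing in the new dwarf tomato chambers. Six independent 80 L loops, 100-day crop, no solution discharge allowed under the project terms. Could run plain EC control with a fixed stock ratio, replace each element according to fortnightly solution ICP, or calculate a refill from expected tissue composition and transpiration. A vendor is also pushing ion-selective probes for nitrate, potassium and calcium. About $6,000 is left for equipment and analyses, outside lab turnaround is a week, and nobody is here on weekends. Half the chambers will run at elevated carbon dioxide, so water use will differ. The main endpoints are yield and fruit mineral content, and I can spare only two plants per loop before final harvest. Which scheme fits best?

Use the calculated refill, because matching inputs to uptake limits salt buildup without discharge. Set each concentration to the target whole-plant content times dry mass gained per liter transpired. At 3 g/L, 3% potassium means 90 mg/L. Calculate separately for elevated carbon dioxide, which will probably need a stronger refill, and increase potassium at fruiting.

Skip the ion-selective probes, which drift and need frequent calibration. Put about $3,000 into automatic top-up and pH control, with dose limits and weekend alarms, $1,500 into fortnightly ICP to trim the recipe, and $1,500 into tissue and fruit analyses. EC is a useful warning but hides imbalances.

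Harvest one spare plant per loop at flowering and one during fruit fill to update your assumptions. Log every addition, so you can check whether fruit mineral differences reflect supply.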